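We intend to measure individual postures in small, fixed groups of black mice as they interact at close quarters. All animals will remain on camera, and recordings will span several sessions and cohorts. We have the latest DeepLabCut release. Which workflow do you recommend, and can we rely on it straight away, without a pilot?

You can rely on the scoring rule immediately: divide correct points by all true points, because dividing by predictions ignores omissions. You can also rely on single-animal DeepLabCut returning every named point, right or wrong.

For black mice in version 2.2.3, it is established that multi-animal mode drops keypoints during crowding and that the following recovers more correct ones. Track six points per mouse in multi-animal mode, correct swaps, and render two points per mouse onto the video in individual colors. Build a single-animal EfficientNet_b0 project with one body part per individual and landmark. Label by marker, estimating obscured parts, then train and predict on the rendered videos. Add about 200 frames per round until held-out accuracy settles.

You cannot assume the size of the gain, or that it carries over to your newer release, later sessions or new cohorts. Misplacements sometimes increase, and identity errors don't always fall.

So run a pilot, scoring both trackers on hand-labeled contact scenes from sessions and animals outside training. Commit to the marked workflow if it gets more points right with tolerable misplacements.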